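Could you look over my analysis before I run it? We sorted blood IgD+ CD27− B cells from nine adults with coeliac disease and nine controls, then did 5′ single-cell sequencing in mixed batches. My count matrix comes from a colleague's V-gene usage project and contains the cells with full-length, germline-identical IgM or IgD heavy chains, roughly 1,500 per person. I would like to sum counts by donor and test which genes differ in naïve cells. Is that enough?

Yes, that analysis suits these data.

The usual worry with this gate is that it lets in memory cells, sometimes more in one clinical group, so that their transcripts get attributed to naïve cells. The share can approach a third with computational CITE-seq gating, although physical sorts look considerably purer for reasons that remain unclear. Findings vary between laboratories, and a repeat run with the sorting antibodies cannot establish identity, so each dataset needs its own look at receptor mutations.

Your matrix already has that evidence for every cell. Only unswitched, germline-identical heavy chains were included. Switched cells and mutated IgM memory cells are therefore absent, however many reached the collection tube. You can proceed as follows.

1. Apply your normal filters for damaged cells and doublets, using the same rules for everyone.
2. Sum raw counts for each gene within each donor. This gives eighteen samples and keeps the person as the unit of replication.
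3. Remove weakly expressed genes and normalise library sizes, for example with filterByExpr and TMM in edgeR.
4. Inspect a sample-level plot for outliers and batch effects.
5. Fit a model with batch and disease status, adding any covariates you specified beforehand, and test the disease term.
6. Report fold changes with false discovery rates, and plot the leading genes donor by donor.
7. State both the surface gate and the receptor criterion in your methods, so readers know which cells you mean by naïve.

There is no need to sort again with CD20, CD21 and CD24. Those additional gates are an option when contamination has been shown, but they discard many cells, have been evaluated only on a computer and do not eliminate differences in contamination between groups. They would cost you material without improving on the selection you already have.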